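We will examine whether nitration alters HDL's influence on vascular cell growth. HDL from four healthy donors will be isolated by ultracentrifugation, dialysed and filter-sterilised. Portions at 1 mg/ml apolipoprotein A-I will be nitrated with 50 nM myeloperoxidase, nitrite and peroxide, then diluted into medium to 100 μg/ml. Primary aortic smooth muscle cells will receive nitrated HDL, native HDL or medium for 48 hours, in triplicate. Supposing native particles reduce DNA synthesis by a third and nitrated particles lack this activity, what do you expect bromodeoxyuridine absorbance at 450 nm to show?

Bromodeoxyuridine is incorporated into DNA during S phase and detected with a peroxidase-linked antibody after the medium is removed and the cells are fixed. Within the assay's linear range, background-corrected absorbance at 450 nm therefore tracks the amount of DNA synthesised in each well during labelling.

No removal of myeloperoxidase is described, so it is worth considering whether the enzyme could influence the nitrated wells. The tenfold dilution leaves about 5 nM, or roughly 0.7 μg/ml, beside 100 μg/ml apolipoprotein A-I. Its oxidising activity needs peroxide, which should be largely consumed during nitration, and the remainder is diluted and scavenged by the medium and cells. Any residual oxidant injury would tend to lower incorporation. To mimic loss of HDL activity, the enzyme would instead have to raise DNA synthesis by about half, which is unlikely at this level with so little substrate. Fixation and washing also make a contribution to colour development unlikely. Carryover should therefore not change the pattern.

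Native HDL should give about two-thirds of the medium-only signal, while nitrated HDL should give about the same signal as medium alone. For illustration, if medium reads 0.90 after background subtraction, expect roughly 0.60 with native HDL and 0.90 with nitrated HDL. Compare the preparations within each donor, averaging the triplicates so that n is four. The roughly 1.5-fold higher reading with nitrated than native HDL would represent loss of growth inhibition.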